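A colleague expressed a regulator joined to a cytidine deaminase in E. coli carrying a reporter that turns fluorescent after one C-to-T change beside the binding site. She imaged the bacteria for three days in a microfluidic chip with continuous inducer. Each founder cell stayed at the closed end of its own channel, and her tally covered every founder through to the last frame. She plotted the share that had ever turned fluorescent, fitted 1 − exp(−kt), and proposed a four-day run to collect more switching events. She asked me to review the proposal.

Her reasoning is sound. Extending induction becomes risky when the readout is the edited share of a mixed, dividing population. In a flask, that share can crest early and then shrink, probably because less edited cells leave more descendants.

Her denominator, however, is a fixed set of founders, one per channel. A founder that switches and then grows slowly still counts once, and a vigorous neighbour cannot take its place. Differences in growth have no way to pull her cumulative count down.

I recommended finishing the analysis in the standard way. She should estimate k as the number of switches divided by the total time that founders spent alive and unswitched. With k expressed per hour and N living, unswitched founders at day three, another day should yield about N × (1 − exp(−24k)) additional events. Ageing cells may switch more slowly, so she should compare early and late rates and use the late one if they differ. The four-day run can go ahead.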